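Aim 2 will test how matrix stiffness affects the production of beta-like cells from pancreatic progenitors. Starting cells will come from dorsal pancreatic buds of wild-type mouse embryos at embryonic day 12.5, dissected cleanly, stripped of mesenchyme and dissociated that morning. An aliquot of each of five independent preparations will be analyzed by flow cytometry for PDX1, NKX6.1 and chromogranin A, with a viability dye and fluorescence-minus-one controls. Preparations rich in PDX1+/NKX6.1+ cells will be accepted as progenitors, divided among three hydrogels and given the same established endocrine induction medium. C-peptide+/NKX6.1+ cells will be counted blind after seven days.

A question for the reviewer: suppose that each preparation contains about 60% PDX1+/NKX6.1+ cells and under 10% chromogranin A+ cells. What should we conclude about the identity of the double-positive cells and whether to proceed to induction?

PDX1 and NKX6.1 are expressed together in both pancreatic progenitors and beta cells, so the pair alone cannot establish identity. If many of the starting cells were already endocrine, an apparent effect of stiffness on differentiation could instead reflect the survival of existing beta cells.

The age of the tissue and the third marker make that very unlikely. At embryonic day 12.5, the main wave of mouse beta cell formation has barely begun, and the few endocrine cells present are mostly glucagon-producing. Chromogranin A provides a direct check in each preparation. Even if every chromogranin-positive cell fell within the double-positive population, those cells would account for fewer than 10 of its 60 percentage points. More than five sixths of the double-positive cells must therefore lack this marker of endocrine differentiation, and the true proportion is probably higher.

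Other sources of mistaken identity also fit poorly. Neighboring duodenum and stomach can express PDX1, but their epithelium would not be expected to supply abundant NKX6.1-positive cells, and the buds are cleanly dissected. The cells are analyzed on the day of isolation, leaving little opportunity for beta cells to lose their markers in culture. The viability dye and fluorescence-minus-one controls address staining of dead cells and misplaced gates.

Some double-positive cells may already have begun endocrine commitment without yet making chromogranin A, and others may be capable of becoming duct. That mixture is normal at this stage and does not undermine the aim. Because each preparation is divided among all three hydrogels, every stiffness receives the same starting mixture, including the remaining 40% of cells. Differences between preparations should therefore not masquerade as an effect of the matrix, and the five independent preparations will show whether any effect is consistent.

I would conclude with high confidence that the double-positive cells are predominantly pancreatic progenitors, probably biased toward the trunk lineage that gives rise to endocrine and duct cells. The acceptance criterion is appropriate for this material, and the applicants should proceed to induction as proposed.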